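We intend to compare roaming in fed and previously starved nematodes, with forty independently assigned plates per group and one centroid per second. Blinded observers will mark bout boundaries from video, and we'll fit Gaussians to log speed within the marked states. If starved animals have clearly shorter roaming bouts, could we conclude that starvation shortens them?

Imposing a shape on data can warp whatever is estimated alongside it, as when presetting too few attractors misplaces the regions towards which remembered dots drift. In a hidden Markov model of movement, Gaussian emissions turn stray frames into switches, producing falsely short bouts.

For that to happen, however, the fit must be able to move the boundaries. Yours come from observers before any Gaussian is fitted, so its tails cannot affect the durations.

Go ahead and compare the marked bout lengths, treating plates as replicates. A clear difference would support the conclusion that prior starvation shortens roaming under your conditions.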